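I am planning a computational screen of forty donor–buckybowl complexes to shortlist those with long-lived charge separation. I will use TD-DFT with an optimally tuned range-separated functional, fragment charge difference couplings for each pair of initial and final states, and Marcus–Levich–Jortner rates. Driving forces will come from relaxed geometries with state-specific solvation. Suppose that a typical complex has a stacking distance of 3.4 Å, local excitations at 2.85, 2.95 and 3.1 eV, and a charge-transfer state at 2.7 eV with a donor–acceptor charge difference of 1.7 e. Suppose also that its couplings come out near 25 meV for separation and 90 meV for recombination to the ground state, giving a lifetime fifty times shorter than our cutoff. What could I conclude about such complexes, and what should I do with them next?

It is tempting to discard these complexes, so let's see what would have to be wrong for them to pass. The rate scales with coupling squared, so we would need 90/√50 ≈ 13 meV for recombination, with everything else fixed.

Our tuned functional addresses the usual underestimation of charge-transfer energies, and relaxed, state-specific solvation addresses the driving force. A 3.4 Å stack is ordinary and could support strong coupling. Inverted-region rates remain sensitive to reorganization parameters, but nothing here suggests a particular bias.

Is the pairwise diabatization harmless, though? It assumes that two adiabatic states contain only the two diabatic states we want. Complete electron transfer gives a charge difference of 2 e, so we have 1.7/2 = 85% of that. The local excitations lie just 0.15, 0.25 and 0.40 eV above our 2.7 eV state and could be mixed into it.

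Could ground-state mixing explain the missing 15% instead? Its weight is roughly (0.09/2.7)² ≈ 0.1%, so no. Even the nearest local excitation, using our separation coupling, supplies only about (0.025/0.15)² ≈ 3%. The remainder could reflect fragment partitioning, or mixing that the pairwise treatment misses.

That matters because rotating only the ground and charge-transfer states cannot remove local excitation character. Our 90 meV may therefore include a contribution from a local transition. The error could vary with each complex's energy gaps, so we cannot count on it cancelling in the ranking.

We can conclude only that these complexes are short-lived within a two-state model. Before rejecting them, we should recompute couplings by multistate fragment charge difference, including the ground state, the charge-transfer state and all three local excitations. We can start with a few complexes spanning the gaps, checking that the charge difference approaches 2 e and the couplings survive adding further states. If lifetimes or rankings shift materially, we redo all forty, and otherwise we accept the rejections.

We can expect smaller recombination couplings with moderate confidence, but results differ between groups on whether the two-state treatment overestimates them, and whether any reach 13 meV is open.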